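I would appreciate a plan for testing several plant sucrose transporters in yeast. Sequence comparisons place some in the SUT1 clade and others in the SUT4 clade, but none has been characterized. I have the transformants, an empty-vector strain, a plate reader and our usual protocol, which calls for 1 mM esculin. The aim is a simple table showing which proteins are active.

Begin the SUT4 candidates at 8 mM esculin, buffered to pH 5. Your usual concentration suits high-affinity proteins, but can make an active low-affinity one indistinguishable from vector, putting false negatives in your table.

The higher dose has thin support and a mixed record across labs, so also run 1, 2 and 4 mM, each with vector cells, and keep whichever separates the strains reproducibly. Score a protein as positive when 20 mM sucrose suppresses its uptake more than glucose or sorbitol does. Mark the rest unresolved pending radiolabelled sucrose tests.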